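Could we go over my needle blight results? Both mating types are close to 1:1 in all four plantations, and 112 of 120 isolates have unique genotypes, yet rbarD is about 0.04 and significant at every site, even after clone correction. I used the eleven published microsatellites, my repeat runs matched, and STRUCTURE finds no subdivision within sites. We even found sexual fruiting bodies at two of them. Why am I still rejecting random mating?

My best bet is that two or more of your microsatellites are physically linked. Everything else points to regular sex, and a similar rbarD at all four sites suggests a property of the markers. Published markers can even overlap, so they are inherited together under random mating, and two fully redundant pairs among your 55 could produce nearly 0.04.

If yours is the Lecanosticta acicola panel, MD11 lies inside MD1 and MD6 overlaps MD10 in the reference genome. Keep the more reliably scored marker of each pair, redefine genotypes, clone-correct again and retest, then repeat with the other members. The overlaps may not explain everything, so watch whether rbarD itself falls, since dropping loci also costs power.

For another panel, or if association remains, calculate pairwise rbarD on the clone-corrected data for each site, using pair.ia in poppr. If the same pairs stand out everywhere, BLAST their primers or flanking sequences against the reference genome, keep one locus per linked group and rerun.

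If the association is spread across many pairs, look next for clonemates separated by a single mutation, which survive ordinary clone correction. Collapse genotypes differing at one locus with mlg.filter and retest.

Failing that, consider relatedness or founder effects, both of which STRUCTURE can miss. Keeping one isolate per tree should weaken a signal from siblings, whereas disequilibrium from a few founders would persist, probably involving different pairs at each site.

If the signal survives all this, report frequent sexual reproduction with a small departure from random mating. That is unremarkable for a fungus that also spreads by conidia, because associations take several sexual generations to decay.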